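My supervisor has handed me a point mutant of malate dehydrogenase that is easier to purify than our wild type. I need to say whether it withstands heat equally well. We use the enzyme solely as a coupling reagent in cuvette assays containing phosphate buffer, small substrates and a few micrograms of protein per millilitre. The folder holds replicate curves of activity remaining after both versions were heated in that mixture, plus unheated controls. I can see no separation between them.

The enzyme's only workplace is a dilute cuvette mixture, and that is where it was heated. Matching buffer curves can mislead when the real setting is crowded, as cytoplasm is, because crowding encourages aggregation and may expose a variant's weakness. That would call for testing both versions with and without 30% Ficoll. Nothing crowds our reagent, so I will use the data as they stand. I will normalise to the unheated controls, fit both midpoints, and recommend the mutant if the confidence interval for their difference excludes a loss that matters to our assays.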